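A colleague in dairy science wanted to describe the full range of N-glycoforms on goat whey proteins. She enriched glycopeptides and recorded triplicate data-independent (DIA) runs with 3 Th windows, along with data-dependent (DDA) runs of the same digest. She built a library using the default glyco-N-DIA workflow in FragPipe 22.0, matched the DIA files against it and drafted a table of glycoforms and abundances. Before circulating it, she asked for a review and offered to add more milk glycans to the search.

The table is probably incomplete. That workflow writes a glycan to the library only if it has a UniMod identifier, and anything left out cannot be matched or quantified. Losses can approach half of the identifications. Extra milk glycans and extra runs would face the same restriction. I recommend these revisions.

1. Above all, base the inventory on a direct Byonic search of the DIA files, with precursor mass and charge calculated from MS1. Permit two precursors per scan and tolerances of 10 ppm (precursor) and 20 ppm (fragment). Filter each run at a 1% false discovery rate and require repeat detection. Expect only about a quarter of this depth from DIA-Umpire, and next to nothing from MSFragger reading DIA as DDA.

2. Audit the library behind the abundances. Retention equals unique peptide-glycan pairs exported divided by unique pairs identified. Calculate it in total and for each composition, and look up completely lost compositions in the builder's UniMod table.

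3. Where there are gaps, try an extended table or a builder that takes any modification mass. Both fixes are untested, so audit again and trace the restored glycans into the final output. Otherwise, state that the abundances describe only part of the inventory.

4. Examine Y ions and monoisotopic assignments for the glycoforms you discuss. One sialic acid is within 1.02 Da of two fucoses, and oxidation can make a fucose look like a hexose.

5. For future acquisitions, set the range from the whey DDA identifications. The plasma starting values are m/z 955–1655, 3 Th windows, 4 ms injections and 30% normalized collision energy. Higher energy sacrifices Y ions, and wider windows mix more precursors.

This advice rests on limited plasma evidence, so whey may behave differently. Keep the library results for comparison, because Byonic can miss a sizable share of them and its peptide-level error control does not validate glycans.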